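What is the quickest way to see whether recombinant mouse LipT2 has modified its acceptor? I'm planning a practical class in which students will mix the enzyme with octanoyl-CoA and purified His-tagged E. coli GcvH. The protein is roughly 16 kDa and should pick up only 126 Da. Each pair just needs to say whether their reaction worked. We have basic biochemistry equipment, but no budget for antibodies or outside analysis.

Use 12% SDS-PAGE. Although the added mass seems far too small to see, octanoylated His-tagged GcvH migrates visibly faster than the unmodified protein. Have each pair quench their reaction in SDS loading buffer at 1× final and load it next to apo-GcvH and a no-enzyme control. Tell them to look below the starting band, because they will naturally expect a heavier product to sit above it. The faster species is full-length protein carrying one octanoyl group. They should score the reaction as successful if a lower GcvH band appears only with LipT2.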